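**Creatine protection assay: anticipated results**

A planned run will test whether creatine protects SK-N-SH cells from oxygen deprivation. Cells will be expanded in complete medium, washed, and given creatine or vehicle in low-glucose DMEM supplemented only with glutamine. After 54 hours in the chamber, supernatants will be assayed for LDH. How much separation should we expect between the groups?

There may be almost none, even if creatine works. When glucose is available, taking away serum can leave hypoxic SK-N-SH cells largely uninjured for 72 hours. Revise the run as follows.

1. Make 10% fetal calf serum the default in the deoxygenated medium. Vehicle wells must be injured for protection to show.
2. Allow 48 to 72 hours under 95% N2/5% CO2, because LDH starts rising at about two days.
3. Before dosing, compare serum-fed and serum-free wells in both hypoxia and normoxia, since labs report differing outcomes. Match the starting densities and read on each of three days.
4. Prepare blanks and lysis maxima for each condition, because serum supplies LDH and changes growth. Count only release above matched normoxia as injury.
5. Include wells with 5 µg/mL cycloheximide, which protects serum-fed cells by blocking translation. If creatine also protects, measure protein synthesis before claiming another mechanism.
6. Fix the medium from the pilot. Accept the original recipe if its injury is clear and no smaller. If serum gives more injury, keep it throughout.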